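## Blockage under 10% can still depress swimming speed

In a closed flume, juvenile grass carp reach a critical swimming speed nearly a quarter lower at 9% blockage than at 2%. Blockage is the fish's maximum cross-sectional area divided by that of the test section. Meeting the conventional 10% limit can therefore leave performance underestimated, even in a section twice as wide as the tail's sweep. The standard Bell–Terhune solid-blocking correction recovers only about a fifth of the gap. Comparing two tight sections can hide the problem, because 9% and 15% give similarly depressed speeds.

One possible cause is confinement, which may accelerate water around the body and inhibit tail movement. An untested alternative is that inserts narrowing the section make the flow turbulent or uneven.

## Size for about 2%

When absolute speeds matter, use about 2% blockage with straightened, even flow. Estimate the fish's cross-section as π × body depth × body width / 4, then divide by 0.02 to get the section area. For a 7.5 cm² fish, use a 20 cm × 20 cm section, six body lengths long. Budget for nearly five times the pump flow of a 9% section at the same speed.

If you cannot run every trial at 2%, check a compact section, trying under 5% first. That ceiling is a precaution, not a demonstrated safe threshold.

## Check a compact section

For absolute values from a tighter section, randomly assign size-matched fish to it or a 2% reference with even flow. Make both six body lengths long, since short sections could depress both results. Calibrate each separately, and match temperature and protocol.

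If corrected speed is clearly lower in the compact section, use the reference. This detects a gap, not its cause. If the confidence interval excludes any gap that matters, keep the compact section and correction for that species and size. Otherwise, test more fish.

## When a tighter section will do

The effect is established for 16 cm grass carp in square sections narrowed with inserts. Other fish and flumes may share it, and 2% may not remove all bias.

A 9% section suffices to show that fish exceed a set speed, provided they are not sheltering in slow water near the walls. A tight section is also appropriate when it reproduces the size and inflow of a conduit fish must pass. Otherwise, size for about 2%, or validate against a section that size.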